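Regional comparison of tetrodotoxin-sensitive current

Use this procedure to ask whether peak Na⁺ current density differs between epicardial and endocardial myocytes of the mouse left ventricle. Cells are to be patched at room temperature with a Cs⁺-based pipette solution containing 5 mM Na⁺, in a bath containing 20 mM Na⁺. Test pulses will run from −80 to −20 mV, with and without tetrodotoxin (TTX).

Pipette Cs⁺ needs a second thought whenever TTX subtraction is used to measure the small Ca²⁺ current in a Na⁺-free bath. Under those conditions, Cs⁺ efflux through Na⁺ channels remains in the subtracted record and can obscure the whole inward signal, so impermeant N-methyl-D-glucamine is used instead. Here the bath contains Na⁺, and the signal is a large Na⁺ current well below reversal. Na⁺ influx far exceeds Cs⁺ efflux, so the standard solution is appropriate.

1. Fill pipettes with the usual Cs⁺ solution. It suppresses K⁺ currents that would otherwise overlap the signal.

2. Give both layers the same solutions and temperature. Changes in the Na⁺ gradient or channel kinetics could otherwise pass for a regional difference.

3. Use low-resistance pipettes, measure cell capacitance, and compensate series resistance. Large currents produce voltage errors, which are the main threat to this measurement. Reject cells whose current jumps abruptly to its maximum between neighboring steps, since that indicates poor voltage control.

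4. Hold at −120 mV and begin at a fixed time after break-in. The negative potential makes the channels available, and consistent timing limits differences caused by gating drift.

5. Apply the pulses from −80 to −20 mV, allowing recovery between them. The Na⁺ equilibrium potential is about +35 mV, so even the last pulse leaves a strong inward driving force.

6. Repeat in 30 µM TTX and subtract these records from the controls. Cardiac Na⁺ channels need micromolar TTX, and subtraction removes stable leak and capacitive currents.

7. Divide each peak by the cell's capacitance to allow for cell size. Compare the layers at matching voltages, and report the values obtained with Cs⁺ as Na⁺ current densities.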